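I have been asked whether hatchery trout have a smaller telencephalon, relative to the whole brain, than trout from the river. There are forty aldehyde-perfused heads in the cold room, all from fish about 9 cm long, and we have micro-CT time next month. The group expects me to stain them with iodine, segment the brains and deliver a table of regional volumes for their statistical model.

Those volumes depend on trustworthy boundaries, and the telencephalon lies close to the eyes. If I stain the heads as they are, the lenses will load with iodine and harden the beam. Dark bands could then make real tissue fall below my segmentation threshold, and calibration would not restore it. So the lenses must go first, once I have confirmed that nobody needs intact eyes.

After an unstained baseline scan, I will keep each head moist and nick both eyes where cornea joins sclera. I will cut the suspensory ligament and accommodatory muscle, then ease each lens out without traction. The eye cups stay, so that the optic nerves and brain are undisturbed. I need not open the skull, since iodine gets in through the skin, nostrils, mouth and neck.

Each head gets 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and changed daily. Four days is my starting guess, to be tested on spare heads.

I will scan those at every change with identical settings, including air and water, and convert grey values by HU = 1000 × (g − g_water)/(g_water − g_air). After registering to baseline, I will inspect the orbits for streaks, since the lens effect rests on pilot observations and its size is unknown.

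Next come line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles. I will stop when the slowest region has steep edges, strong contrast against the cavity and an interquartile range past its peak. A central dip may mean too little stain, though myelination also affects profiles. I must watch for overstaining at the front meanwhile.

Finally, my table needs regional shrinkage, calculated as 100 × (initial width − final width)/initial width. Unbuffered stain may take roughly a sixth off each width, so I will check whether both groups shrink alike before comparing them.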